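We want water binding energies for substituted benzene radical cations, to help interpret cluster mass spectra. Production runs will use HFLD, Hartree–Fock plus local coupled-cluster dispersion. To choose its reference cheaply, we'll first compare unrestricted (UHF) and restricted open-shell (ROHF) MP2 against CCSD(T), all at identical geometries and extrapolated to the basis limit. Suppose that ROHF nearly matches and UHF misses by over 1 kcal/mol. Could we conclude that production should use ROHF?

Most people would first ask whether the gap is a basis set artefact, but you're taking every method to the basis limit.

My concern is that you'd be choosing an ingredient in one method for use in another. Such a trial scores the ingredient together with everything added to it. Replace what's added, and the errors combine differently, so even a decisive ranking may not survive.

Your trial scores each reference together with the MP2 correlation energy, whereas HFLD adds only dispersion, which scarcely depends on the reference. For aromatic radical cations with water, the order is known to flip: ROHF is much better in MP2, and UHF is better in HFLD. Spin polarization may explain the latter, though the cause is unsettled. Following your trial would roughly double your typical error, to about half a kcal/mol in a direction I can't predict, and could blur the differences between substituents.

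So you could conclude only that ROHF suits MP2. In HFLD, the dispersion step alone needs a restricted determinant, and the reference energy should come from UHF by default. Form the counterpoise-corrected interaction energy from UHF energies, add dispersion from quasi-restricted orbitals, and use your CCSD(T) value to test that total directly. Then look at ⟨S²⟩ for each complex and cation. Compute ROHF and quasi-restricted totals as alternatives only if you find strong contamination, treating a deviation of 0.2 as a warning and not a sharp cutoff.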